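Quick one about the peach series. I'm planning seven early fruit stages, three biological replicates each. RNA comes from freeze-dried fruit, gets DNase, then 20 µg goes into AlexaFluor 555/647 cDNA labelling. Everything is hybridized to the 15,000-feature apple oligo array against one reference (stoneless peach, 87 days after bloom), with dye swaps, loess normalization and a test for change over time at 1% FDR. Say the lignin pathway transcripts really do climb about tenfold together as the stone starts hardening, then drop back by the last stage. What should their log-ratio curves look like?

The only thing that gives me pause is putting peach cDNA on apple probes, since mismatches weaken binding. But both channels contain peach cDNA, so a given probe handicaps sample and reference equally, and that largely cancels in the ratio at every stage. Peach and apple are also close relatives with well-conserved lignin enzymes. A divergent probe may sink into background, and another may blend related family members, but that would flatten or blur individual curves. It is very unlikely to erase or reshape a tenfold pulse shared across the pathway.

Tenfold is about 3.3 log2 units, and arrays usually compress that somewhat. Your common reference just shifts each gene's curve up or down, so the baselines needn't be zero.

You should see roughly parallel humps, low in the earliest stages, rising together by roughly 2 to 3.3 log2 units as hardening begins, and falling back by the last stage. Dye swaps should agree once you flip their sign, and most well-detected lignin genes should pass your 1% FDR.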